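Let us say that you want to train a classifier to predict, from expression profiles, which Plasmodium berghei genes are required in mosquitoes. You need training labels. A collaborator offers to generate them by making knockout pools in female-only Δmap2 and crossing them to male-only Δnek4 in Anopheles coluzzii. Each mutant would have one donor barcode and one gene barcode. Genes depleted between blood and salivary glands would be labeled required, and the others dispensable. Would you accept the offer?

Ask for changes first, because your model will learn whatever is in those labels. With two barcodes per mutant, the donor should account for half the reads. Δmap2 manages that in mouse blood. In the very cross on offer, though, it comes in under half, with wide variation, in both oocysts and sporozoites. How far that affects any one gene's score has not been established, and you don't want a training set resting on that question.

Have your collaborator use Δhap2, which produces a usable screen. Request a small replicated pilot, with donor reads divided by total barcode reads in blood, day 12 midguts and day 21 glands. Ask for oocyst counts too, because a fraction can look perfect while both barcodes dwindle.

Now think about your negative class. Even with Δhap2, the father supplies an intact gene, and that can carry a knockout through the mosquito. Some apparently dispensable genes will really be required. So leave the unchanged genes unlabeled, and commission the full set when the pilot shows plentiful oocysts and a donor share close to half.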